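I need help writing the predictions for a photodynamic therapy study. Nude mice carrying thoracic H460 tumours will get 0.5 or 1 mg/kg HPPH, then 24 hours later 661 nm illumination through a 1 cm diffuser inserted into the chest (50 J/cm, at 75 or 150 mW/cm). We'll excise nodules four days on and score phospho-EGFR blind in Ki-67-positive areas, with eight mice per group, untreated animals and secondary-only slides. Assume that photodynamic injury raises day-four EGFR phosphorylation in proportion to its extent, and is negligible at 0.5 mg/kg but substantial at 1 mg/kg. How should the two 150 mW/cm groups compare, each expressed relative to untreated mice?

I'll start with the HPPH. Over 24 hours some is cleared, some stays in normal tissue and some remains in the nodules, with more there after the higher dose. Both groups then receive 50 J over about 333 seconds. Light absorbed by HPPH produces singlet oxygen and injury. Oxygen depletion and distance from the diffuser limit that conversion, but the assumption already fixes the outcome as negligible at 0.5 mg/kg and substantial at 1 mg/kg.

Most of the absorbed light instead becomes heat, so I wonder whether illumination alone could activate EGFR. Spread through a 25 g mouse, 50 J is roughly 0.6 °C before any cooling, though tissue beside the fibre could warm by several degrees. To change my prediction, that brief warming, or the insertion itself, would have to raise phosphorylation across the sampled nodules four days later. With blood carrying heat away, that seems unlikely. Both groups also get identical illumination, so it would not by itself create a difference between them.

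Next I follow the injury to the slide. Killed cells drop out of the measurement, and scoring Ki-67-positive areas leaves necrotic tissue behind. That could favour lightly exposed regions and shrink the contrast, but erasing it would require nearly all the responding survivors to lie outside proliferating areas. By day four, I expect those areas to include tumour regrowing after injury. Finally, phosphatases can remove signal between excision and fixation, but prompt, uniform handling should preserve the ordering.

I would predict that, at 150 mW/cm, the 0.5 mg/kg group will have phospho-EGFR close to untreated levels, a ratio of about 1, while the 1 mg/kg group will be clearly above 1 and above the lower-dose group. The assumption gives no particular fold increase, and doubling the drug dose does not imply doubling the score.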